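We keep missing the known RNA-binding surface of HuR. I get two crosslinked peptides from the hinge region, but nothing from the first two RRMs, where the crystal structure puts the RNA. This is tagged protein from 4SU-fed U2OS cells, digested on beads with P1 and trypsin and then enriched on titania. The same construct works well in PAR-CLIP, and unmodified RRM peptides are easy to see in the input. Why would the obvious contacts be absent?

My best bet is that the folded RRMs shield their RNA from P1, leaving adducts too long to identify, while RNA on the exposed hinge gets trimmed. I'd consider three causes, in this order.

1. The RNA is incompletely trimmed. Denature in 4 M urea, dilute below 1 M and digest with trypsin first. Then use Benzonase with 1 to 2 mM magnesium, followed by P1, for about an hour each at 37 °C without EDTA. Desalt on C18 before titania.

2. The search misses the products. Crosslinks at or near lysine and arginine can block trypsin, and 4SU adducts often lose H2S. Allow that loss, three missed cleavages and up to four nucleotides. Include the single 4SU diphosphate (+385.9916 Da) alongside the monophosphate (+306.0253 Da), as it can be the commonest adduct even though P1 leaves monophosphates. Check the fragment ions of any new matches, since a phosphopeptide carrying the monophosphate has the same mass.

3. Those contacts crosslink poorly or give fragile adducts. 4SU needs a suitable residue in the right geometry, and PAR-CLIP doesn't reveal which part of HuR reacted. Irradiating unlabelled cells at 254 nm samples different contacts.

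Repeat the search first, since it costs no sample. Then split one prep between your current and the denaturing digest. If RRM crosslinks appear only after denaturation, protection was the problem.

If both fail, crosslink recombinant RRM1-RRM2 to a short U-rich oligo containing 4SU, then target the resulting peptide adducts in your cell sample.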